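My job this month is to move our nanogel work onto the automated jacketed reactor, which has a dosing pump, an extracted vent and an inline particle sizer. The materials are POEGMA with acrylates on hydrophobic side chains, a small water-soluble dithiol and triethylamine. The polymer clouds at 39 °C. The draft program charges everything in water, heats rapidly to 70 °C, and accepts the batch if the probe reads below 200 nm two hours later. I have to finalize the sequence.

Charging everything in water and heating is the usual sequence, but it can pass that size test with aggregates that redissolve on cooling. The collapsing chains probably leave most of the dithiol and amine behind in the water. I would not rely on dosing them afterward either.

I will use the pump to deliver all three components in a single THF feed. It will contain polymer at 0.5 mg/mL, catalytic triethylamine, and half a mole of dithiol per mole of acrylate measured by NMR. I must mix it just before dosing so that little reacts in the reservoir. The reactor will hold three volumes of salt-free water per volume of feed at 70 °C. The program will dose dropwise with fast stirring and hold for two hours, with the vent open because THF boils at 66 °C.

These settings come from a single copolymer, so acceptance must include cooling to 20 °C and reheating. A good batch swells and contracts again. If scattering drops to background, I will recheck the acrylate assay and adjust the reagent loadings.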